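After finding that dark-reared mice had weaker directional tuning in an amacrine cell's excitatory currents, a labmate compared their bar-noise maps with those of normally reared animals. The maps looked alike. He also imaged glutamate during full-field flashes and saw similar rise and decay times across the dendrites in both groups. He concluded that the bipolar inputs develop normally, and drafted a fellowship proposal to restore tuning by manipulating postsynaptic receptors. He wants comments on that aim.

The rescue aim depends on normal inputs, and neither measurement establishes that. Full-field flashes do not measure receptive field shape, while the cell's map mixes neighboring terminals together. Suppose fields normally widen toward the side where preferred motion exits. Moving bars would evoke progressively longer responses there, although flash kinetics would match. Dark rearing could abolish that arrangement with little change in either assay. Orientation and surround gradients could also escape notice, and each can approach the effect of a timing gradient. So far, this argument rests on simulations.

The first aim should be a full space-time map of single terminals in both groups. He should present narrow flickering bars at several orientations, keeping imaging regions small because merged terminals look falsely wide. He should then estimate center width, long axis, surround and kinetics, and test whether their slopes along the preferred axis depend on rearing, with cells nested within animals. If summed input fits predict the tuning loss in reserved motion trials, the rescue should target the inputs. Otherwise, receptors remain one candidate.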